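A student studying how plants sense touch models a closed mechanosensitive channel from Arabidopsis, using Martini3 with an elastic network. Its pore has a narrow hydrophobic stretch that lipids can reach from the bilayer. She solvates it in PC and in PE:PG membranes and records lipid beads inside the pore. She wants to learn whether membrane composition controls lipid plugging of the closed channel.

**1. Why might her two systems give a misleading answer?**

A hydrophobic pore may dewet, but an elastic network may prevent the rearrangements involved. A pore left wet can admit little lipid and show a composition preference that disappears once water leaves. She could be measuring the wrong state.

**2. What should she run?**

She needs each membrane with both a wet and a dry pore, ideally in replicas covering tens of microseconds. To dry it, she removes cavity water and applies V = ½k(R − r)² only to water within R of the cavity centre, where r is distance from that centre. She tunes R and k to dry the cavity alone and weakly restrains the backbone in both conditions.

**3. Suppose the membranes differ only when the pore is wet. What follows?**

The effect depends on hydration, so she cannot claim that composition controls plugging of the fully closed channel. She reports both comparisons. Because this reasoning comes from one animal channel, she should check water and tail counts against atomistic runs of her own protein.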